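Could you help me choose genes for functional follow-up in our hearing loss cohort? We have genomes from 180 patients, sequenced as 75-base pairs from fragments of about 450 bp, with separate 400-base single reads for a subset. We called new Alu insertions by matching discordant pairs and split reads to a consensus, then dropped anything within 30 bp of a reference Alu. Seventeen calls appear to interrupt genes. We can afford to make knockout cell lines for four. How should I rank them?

A read can match an Alu consensus without coming from a new Alu. It may come from a gene or pseudogene for 7SL RNA, the ancestor of Alu. It may also come from a reference Alu at the end of an unusually sized fragment, implying an insertion hundreds of bases away. Your 30 bp rule lets both through. Real coding insertions are so rare that a few such errors could take all four places, so rebuild the list before ranking it.

1. Return to the unfiltered calls. Extract RepeatMasker entries named 7SLRNA, add 200 bp on each side, and remove all Alu candidates there, whatever their support. These entries are classed as srpRNA, so your Alu selection missed them.
2. Measure each library's fragment lengths. Extend all reference Alus by one fragment length in both directions, starting cautiously with an upper percentile, and remove pair-only calls in those intervals.
3. Require two or more supporting fragments on each side of every read-pair call.
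4. Spare calls with uniquely anchored long split reads from the wide Alu mask, since their evidence is independent of fragment size. Splits within your 75-base reads need PCR checks beside reference Alus first, and a narrow mask if artifacts persist. Leave unrelated repeats unmasked.
5. Check both widths, as neither is a proven optimum. For each evidence type, plot call density against distance to the nearest Alu and 7SL annotation. Pad until the excess vanishes, counting known true insertions lost.
6. Estimate false discovery by PCR on random calls from each method. In patients with both data sets, estimate each method's sensitivity as the share of the other's validated calls it recovers. Combined sensitivity is 1 − (1 − s1)(1 − s2), which is optimistic if the methods share reads.
7. Separately test every surviving gene-interrupting call by PCR, because random sampling can miss rare artifacts.

Then rank the confirmed insertions by coding effect, population rarity and segregation with hearing loss.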